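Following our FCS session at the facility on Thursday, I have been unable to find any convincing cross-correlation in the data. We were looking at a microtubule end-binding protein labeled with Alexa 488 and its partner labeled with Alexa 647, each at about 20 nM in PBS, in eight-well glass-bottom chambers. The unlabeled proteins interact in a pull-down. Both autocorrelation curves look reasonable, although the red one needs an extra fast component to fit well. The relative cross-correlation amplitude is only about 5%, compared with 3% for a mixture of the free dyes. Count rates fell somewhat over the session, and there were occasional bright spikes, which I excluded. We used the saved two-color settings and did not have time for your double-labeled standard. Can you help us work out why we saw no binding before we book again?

Most likely 20 nM is too dilute: a 1 µM Kd gives only 2% binding, yet can work in a pull-down. Without the standard, though, your negative is inconclusive. In order of likelihood:

1. The complex dissociates. Keep green at 20 nM and titrate red toward a few hundred nM. Also try preincubating at micromolar concentrations and measuring immediately after dilution.
2. The detection volumes overlap poorly. Run our standard first, and we'll realign if it reads low.
3. Free dye masks binding. Check by gel and desalt before booking, although Alexa 647 blinking also produces a fast component, which changes with laser power.
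4. Protein is sticking and aggregating. Passivate with BSA, add 0.05% Tween-20 and spin the stocks.

Beforehand, repeat the pull-down with labeled proteins to exclude label interference. For micromolar affinity, switch to anisotropy.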